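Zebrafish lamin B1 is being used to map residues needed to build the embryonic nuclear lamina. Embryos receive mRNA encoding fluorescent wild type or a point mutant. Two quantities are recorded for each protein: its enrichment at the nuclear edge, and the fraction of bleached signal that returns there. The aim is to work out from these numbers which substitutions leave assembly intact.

Measure wild type and every mutant both with intact CaaX and with its cysteine replaced by serine, which prevents farnesylation. The reasoning runs as follows.

Edge enrichment and low recovery both report retention. Retention can come from polymerization or from the farnesyl anchor. If anchoring suffices, losing polymerization changes neither number. Removing the anchor therefore makes both more sensitive to assembly. Removal also shifts the baseline, so each mutant needs an equally expressed wild type with the same tail.

A gap appearing only without farnesylation suggests masking. In zebrafish this is an extrapolation, which the comparison itself tests.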